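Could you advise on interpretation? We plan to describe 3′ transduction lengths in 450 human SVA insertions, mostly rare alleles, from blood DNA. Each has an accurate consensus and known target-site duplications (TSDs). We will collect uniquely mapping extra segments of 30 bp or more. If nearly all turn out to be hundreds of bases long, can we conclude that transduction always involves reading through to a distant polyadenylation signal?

You would be describing a population after selecting it on the very property that you want to describe. A filter modelled on textbook cases returns textbook cases, and makes their pattern look universal. Drug-site mapping has this trouble when it accepts only labelling that excess drug prevents. Real sites can fail, possibly because the label binds more tightly, and then never enter the map.

Your floor removes the events that could contradict you, while unique mapping thins out the long ones. You would undercount transductions and overstate the need for readthrough, so that conclusion wouldn't follow.

SVA 3′ transductions can be about 9 bp. The shortest often consist of the parent's TSD, apparently without use of a downstream signal. Keep extras of any length, ignoring poly(A) and isolated substitutions. Confirm short ones against the sequence directly after a candidate parent's tail, remembering that its TSD differs from the new insertion's own. For long segments with several hits, exclude probable transduced copies, which have a following poly(A) or lie with an SVA inside one TSD pair. Then plot the lengths with the recovered calls included.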